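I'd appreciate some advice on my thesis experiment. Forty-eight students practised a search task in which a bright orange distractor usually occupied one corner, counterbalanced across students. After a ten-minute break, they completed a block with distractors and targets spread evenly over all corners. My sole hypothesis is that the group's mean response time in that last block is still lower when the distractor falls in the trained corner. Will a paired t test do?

Yes, it will. Trouble arises when individual suppression scores are correlated with another trait, because they partly reflect capture and their reliability may depend on a few extreme people. Your hypothesis concerns the group mean, so you need neither capture adjustment nor a stable ranking of students.

Average each student's correct final-block response times separately for distractors in the trained corner and in the other corners. Run the paired test, report the mean difference with its confidence interval, and check that errors show no opposing pattern. A trained-corner advantage would support persistence across the break.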